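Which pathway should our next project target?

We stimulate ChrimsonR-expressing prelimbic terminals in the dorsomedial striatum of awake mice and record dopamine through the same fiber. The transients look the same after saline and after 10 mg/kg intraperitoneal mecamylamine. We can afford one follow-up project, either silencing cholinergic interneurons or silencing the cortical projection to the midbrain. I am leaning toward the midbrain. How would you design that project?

Best answer: Before choosing, repeat the drug test by infusing mecamylamine at the recording site. Your injection has not ruled out the interneurons. Even 10 mg/kg can leave dopamine evoked by cortical terminal stimulation intact, although local delivery removes more than half of that response. Strong artificial drive may overcome a partial block, but that explanation is untested. Peripheral effects limit higher doses, and you cannot count on dimmer light to help.

1. Implant optofluid cannulas, which let you stimulate, record and infuse at one spot. Your present mice will need added infusion access, or you will need new animals.
2. Make fresh mecamylamine at 2 µg/µL in sterile saline, filter it, and load a 10 µL gas-tight syringe on a pump.
3. Collect about 7.5 minutes of baseline, stimulating every 30 seconds. Start with 10 ms pulses of 625 nm light at 5.5 mW, singly and in 20 Hz trains of three and ten.
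4. Infuse at 0.06 µL/min for about 10 minutes, then record again.
5. Give the same mice matching saline infusions on separate, counterbalanced days.
6. Take peaks within two seconds of stimulation. If you z-score, pool both recordings to get one mean and standard deviation.
7. Compute percent remaining as 100 × post-infusion peak / baseline peak, and compare drug with saline within mice for each pulse number.

These settings rest on limited evidence, so treat them as a starting point. The solution is also about 10 mM and could block NMDA receptors, so check that evoked acetylcholine or interneuron calcium signals survive it.

If dopamine falls well below the saline level while those signals persist, you have good grounds for the interneuron project. A leftover response would not by itself establish the midbrain route, because incomplete block or muscarinic signaling could also produce it.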